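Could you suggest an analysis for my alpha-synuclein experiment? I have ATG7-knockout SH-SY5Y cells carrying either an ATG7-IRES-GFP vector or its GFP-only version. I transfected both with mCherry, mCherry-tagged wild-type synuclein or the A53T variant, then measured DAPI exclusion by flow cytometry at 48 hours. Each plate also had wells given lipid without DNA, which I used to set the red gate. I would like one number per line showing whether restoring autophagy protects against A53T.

Use the lipid-only wells as your starting denominator. Autophagy-deficient cells already making GFP may die from expressing wild-type synuclein, or even mCherry. Dividing by either would cancel that death in the knockout and could hide the rescue.

1. Obtain viable fractions from mCherry-positive cells, omitting that gate for lipid-only wells. Check that your conclusion survives identical gating throughout.
2. Compare the raw lipid-only values, since the reagent itself may affect the lines unequally.
3. Within each line, calculate V(construct) / V(lipid only), where V is the viable fraction. Do this for all three constructs.
4. If mCherry scores near one in both lines, you can reasonably divide by it. Otherwise, report A53T over lipid only, with both controls beside it.

That number is the total cost of introducing and expressing A53T. If ATG7 also removes the toxicity of the controls, it probably protects against general expression stress. To blame the mutation, you still need A53T to do worse than wild-type synuclein. Next time, add parental and untransduced knockout cells to see whether the GFP vector contributes.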